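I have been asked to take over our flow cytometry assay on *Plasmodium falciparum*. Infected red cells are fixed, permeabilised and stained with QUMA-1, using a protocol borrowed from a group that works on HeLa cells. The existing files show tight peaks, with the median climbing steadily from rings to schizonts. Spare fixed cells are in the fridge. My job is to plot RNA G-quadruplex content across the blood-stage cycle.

Ordinarily I would plot the medians as RNA signal, but that would overstate it. The dye's preference for RNA in human cells seems not to hold in this parasite, where much of the staining is nuclear and removable with DNase. A cytometer pools nucleus and cytoplasm, so the climb could simply reflect DNA replication.

I'll divide each stage among buffer, DNase (about 0.12 U/µl), RNases A and T1, and both treatments together. After an hour at 37°C, they get 1 µM QUMA-1 plus DAPI, with an extra tube left unstained. DAPI should confirm DNA digestion, so I can't rely on it to gate those tubes.

From the medians, each enzyme's rough share is (buffer − digested)/(buffer − unstained), calculated within a stage. Only fluorescence that RNase removes and DNase spares belongs on my plot, labelled as candidate RNA quadruplexes. I'll also image some cells to see where it sits.

The evidence for this problem is limited and qualitative, so no correction factor can rescue the old files. I'll label those as total dye fluorescence, probably including substantial DNA signal.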